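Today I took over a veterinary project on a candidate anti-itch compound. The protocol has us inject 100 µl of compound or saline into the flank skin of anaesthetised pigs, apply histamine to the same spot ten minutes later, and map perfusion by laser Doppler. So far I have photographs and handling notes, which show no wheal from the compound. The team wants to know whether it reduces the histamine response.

The photographs cannot tell me whether the injection changes blood flow. Weak nociceptor activation, or direct action on vessels, can produce flare in skin that looks quiet. In the human forearm, 100 µl of saline gives around 3 cm², and 1 mg of furosemide adds another 3–4 cm² with no itch or wheal. If our compound does anything similar, its own flare could hide a real reduction in the histamine response.

Those figures rest on little evidence, and reports from other labs are mixed. I cannot carry them over to pigs or to this compound, so my first priority is to image the injections without histamine.

1. I will pair compound with equal-volume saline on opposite flanks, using two doses and recording wheal separately. Itch cannot be scored under anaesthesia.
2. I will scan about 25 cm² before injection and then once a minute for ten minutes.
3. Each site's threshold will be its baseline pixel mean plus two standard deviations. Flare area is the count of contiguous pixels above that level around the injection, times pixel area.
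4. I will follow compound minus saline over time within each pig and see whether it rises with dose. The spread of the pilot differences will set the number of animals.
5. The main experiment will have four conditions, scanned at matching delays. I will calculate (compound with histamine − saline with histamine) − (compound alone − saline alone).

A negative value would suggest inhibition, although I must be cautious because overlapping flares need not add linearly.

If the compound does cause flare, I still cannot attribute that to its intended target. A pH-matched vehicle would help test the formulation, and a locally anaesthetised site would help show whether nerves are involved.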